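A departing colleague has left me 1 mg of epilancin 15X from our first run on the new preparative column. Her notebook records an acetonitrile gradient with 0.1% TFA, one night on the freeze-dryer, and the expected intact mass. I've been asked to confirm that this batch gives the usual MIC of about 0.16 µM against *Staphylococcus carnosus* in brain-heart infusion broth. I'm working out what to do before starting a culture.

The natural first move is to add water, correct for counterion weight, and fill a plate, on the grounds that a trace of trifluoroacetate won't bother the cells. But that reasoning ignores the peptide. Her drying removed only free acid, and 15X still paired with trifluoroacetate gives markedly higher MICs. Even after accounting for the roughly 30% extra mass, I could end up condemning a sound batch.

Instead, I'll take the milligram up in 3 mL of 2 mM HCl, freeze it with liquid nitrogen, and lyophilize until tomorrow. Then I'll repeat that at least twice. The HCl turns the bound counterion into volatile TFA, which the vacuum carries away. Sterile water comes only after the last drying, followed by a concentration measurement, because both the salt and the amount will have changed.

The culture can therefore wait until next week. I'll inoculate a twofold series at 10⁵ CFU/mL and read it after 18 hours at 37 °C. I know of no firm fold change or mechanism, so I can't calculate the effect away. Should the MIC come out well above the benchmark, I'll request ion chromatography for leftover trifluoroacetate before questioning the column.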